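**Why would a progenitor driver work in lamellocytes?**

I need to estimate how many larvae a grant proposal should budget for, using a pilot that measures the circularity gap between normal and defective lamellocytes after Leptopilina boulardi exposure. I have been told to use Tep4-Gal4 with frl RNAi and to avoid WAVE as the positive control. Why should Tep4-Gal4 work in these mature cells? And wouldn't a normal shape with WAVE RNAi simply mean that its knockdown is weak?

**Best answer:** Tep4-Gal4 is active in lamellocytes as well as progenitors, and gives effective RNAi there. Whether its early start gives existing protein longer to decay, or its later activity suffices, is unsettled. It works either way.

Weak knockdown does not explain WAVE. The protein is largely removed, yet lamellocytes look normal, as they do with Arp2/3 RNAi or CK-666. WAVE knockdown deforms plasmatocytes, but here its negligible gap would inflate your sample estimate.

Depleting Frl, Rac2 or Cdc42 makes lamellocytes stellate. Base your pilot on Tep4-Gal4 driving frl versus luciferase RNAi, measuring 4π × area/perimeter² in three biological replicates.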